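Y512A is supposed to hold the slow gate of the CLC-0 chloride channel open, so that its fast gate can be studied alone. I read that the slow gate still shuts often. Its brief closures get counted as fast ones, dragging down the apparent open probability. What I take from this is that once a process is declared eliminated, its leftovers get credited to something else.

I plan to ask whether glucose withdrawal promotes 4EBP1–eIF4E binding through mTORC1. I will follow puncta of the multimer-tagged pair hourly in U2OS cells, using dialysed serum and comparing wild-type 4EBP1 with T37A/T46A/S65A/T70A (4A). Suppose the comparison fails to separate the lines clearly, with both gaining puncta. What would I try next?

I too would be trusting point mutations to remove a process that they may merely weaken. My 4A stands where Y512A does, and lingering mTORC1 control is my slow gate. I could mistake its contribution for a separate glucose pathway and spend months hunting that. Channel recordings can be partly cleaned by discarding long closures, but I have no such cutoff for puncta, so I need a cleaner mutant.

The relevant fact is that 4A can still gain puncta when mTORC1 is inhibited, which makes it unsafe as an always-on control or counter-screen. Labs disagree, so I'll test mine against vehicle with 50 nM Torin1 for 12 hours. Extra sites are probably responsible, but they are unmapped, and adding S83A would be guessing. I'll convert all serines and threonines to alanine, with alanines in the RAIP motif as my second choice. Once a construct scores equally high with and without Torin1 at matched expression, I'll repeat the withdrawal, blotting endogenous phospho-S6K and phospho-4EBP1 alongside.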